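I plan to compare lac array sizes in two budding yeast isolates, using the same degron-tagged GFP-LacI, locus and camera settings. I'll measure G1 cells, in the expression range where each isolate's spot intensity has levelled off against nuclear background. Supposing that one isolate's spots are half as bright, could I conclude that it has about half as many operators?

You're counting sites with a short-lived binder, which can be risky. Destroying bound molecules probably acts as extra dissociation, and it can leave GFP-LacI spots far dimmer than the free concentration would suggest. For that to matter much, though, vacated sites must stay empty for an appreciable time.

Your cells are on the plateau, where protein is plentiful enough to refill operators promptly. Turnover has little effect at saturation, and brightness follows operator number.

So yes, about half is the reasonable reading. Keep your construct, integrate each spot, subtract the local background, and take the ratio of the two isolates' plateau intensities.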